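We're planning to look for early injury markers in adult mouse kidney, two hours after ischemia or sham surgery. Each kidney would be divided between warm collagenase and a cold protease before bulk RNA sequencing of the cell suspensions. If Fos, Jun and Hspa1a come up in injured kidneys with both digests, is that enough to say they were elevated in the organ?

Every sample in your design is digested alive. In zebrafish larvae, heat shock genes are transcribed even during digestion on ice. Mouse kidney may behave similarly, in which case both digests would carry a preparation signal.

Homogenize a piece of each injured and sham kidney immediately. This is cheap and shows directly whether injury raised your markers.

Before any expensive protocol change, run replicate digests with and without 4-thiouridine (10 mM, 30 minutes, in darkness), plus intact tissue labeled equally long if feasible. Alkylate the RNA with iodoacetamide so that new transcripts show T-to-C conversions. Suspect genes labeled above intact tissue or, without that control, genes both highly labeled and more abundant than in the homogenate. Trust a negative only if other genes took up label.

With your present design, you could write "elevated in suspensions from injured kidneys under both protocols." Both "elevated in vivo" and "an artifact of cold digestion" would overreach. Add the homogenates, and advance the markers they confirm.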